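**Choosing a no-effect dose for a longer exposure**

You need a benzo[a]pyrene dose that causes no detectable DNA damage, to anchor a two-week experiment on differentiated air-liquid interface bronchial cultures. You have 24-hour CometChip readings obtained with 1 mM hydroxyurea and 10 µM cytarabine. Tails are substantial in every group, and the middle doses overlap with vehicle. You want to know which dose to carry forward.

**Risk:** Taking the highest nonsignificant dose could set the level too high. Monolayer-strength inhibitors raise background breaks in differentiated cultures and can conceal real effects.

**Remedy:** Step both inhibitors down at a fixed 100:1 ratio, aiming near 0.25 mM hydroxyurea and 2.5 µM cytarabine. This target is provisional, so verify that your vehicle reads around 20% tail DNA and that approximately 0.57 µg/cm² apical benzo[a]pyrene rises above it. Rerun the doses with and without inhibitors against matched controls, then choose from the inhibitor arm. An undetectable response still does not prove that adducts are absent.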